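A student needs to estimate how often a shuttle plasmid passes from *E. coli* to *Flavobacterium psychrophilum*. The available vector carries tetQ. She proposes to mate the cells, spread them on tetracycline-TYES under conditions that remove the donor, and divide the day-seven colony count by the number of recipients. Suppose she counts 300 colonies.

**1. Does that demonstrate 300 transfers?**

No. On these plates, *F. psychrophilum* can form hundreds of colonies within a week even when the donor has no plasmid. The count cannot reveal how many are real.

**2. Which selection should she use?**

She should use gentamicin, which largely prevents this background and yields true transconjugants in about 3–4 days.

**3. How should she proceed?**

She should exchange tetQ for a gentamicin marker and select on 10 µg/mL, expecting a parallel plasmid-free mating to stay blank. After confirming clones by plasmid extraction, she should calculate frequency from the gentamicin plates.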